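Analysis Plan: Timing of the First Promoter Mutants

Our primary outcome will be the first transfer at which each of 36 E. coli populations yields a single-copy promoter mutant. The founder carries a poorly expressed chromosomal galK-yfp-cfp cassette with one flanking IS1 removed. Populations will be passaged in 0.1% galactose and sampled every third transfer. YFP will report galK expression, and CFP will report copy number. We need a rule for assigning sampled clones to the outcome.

Assignment will require galK qPCR and a promoter sequence. In this system, galK amplifies in some clones while CFP stays ancestral, and removing IS1 sharply reduces amplification without abolishing it. A fluorescence rule would count these clones as promoter mutants and bias arrival times early.

From each candidate sample, we will streak out one bright colony and one ancestral-looking sibling, grow both overnight in the evolution medium, and extract genomic DNA. We will assay galK and a reference gene outside the amplified region in technical triplicate, alongside the single-copy founder. A genomic DNA dilution series will give each primer pair's amplification factor per cycle, E. Copy number will follow the Pfaffl formula, E_galK^ΔCt_galK / E_ref^ΔCt_ref, where ΔCt is founder Ct minus clone Ct.

Dosage above that of the sibling and founder will be scored as amplification and will trigger retesting of that entire fluorescence class. Clones ancestral in both assays will be examined for changes farther upstream or acting in trans. Each population's arrival time will be the earliest transfer yielding a clone with one galK copy and a sequenced promoter change.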